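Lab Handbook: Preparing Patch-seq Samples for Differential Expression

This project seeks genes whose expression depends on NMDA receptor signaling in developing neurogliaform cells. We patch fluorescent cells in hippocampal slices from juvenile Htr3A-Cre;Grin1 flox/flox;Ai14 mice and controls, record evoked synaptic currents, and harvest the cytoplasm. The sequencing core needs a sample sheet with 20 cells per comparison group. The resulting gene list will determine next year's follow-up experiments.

1. Plan about 80 mutant harvests to obtain 20 nulls, before library losses. Only around a quarter of fluorescent cells lose all synaptic NMDA current, while half keep NMDA/AMPA ratios above 1. Using older pups will not help.

2. Obtain that ratio before every harvest, because color cannot identify affected cells. With GABA receptors blocked, take the AMPA peak at −70 mV. Add an AMPA antagonist and take the NMDA peak at +50 mV without changing stimulation.

3. Label samples as null (no NMDA current), reduced (below the matched control minimum) or escaper. This matters most, since grouping by mouse genotype shrinks expression differences and drops real candidates from the list. The labels describe function and do not establish cellular genotype.

4. Sequence escapers and nonfluorescent neurogliaform neighbors too, because they share the mutant environment. Changes confined to low-ratio cells are probably cell autonomous, whereas shared changes suggest network effects.

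5. Recount the fractions in a pilot and whenever the driver changes. Our starting estimates have limited support, and Nkx2.1-Cre gives nearly total loss with this same allele.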